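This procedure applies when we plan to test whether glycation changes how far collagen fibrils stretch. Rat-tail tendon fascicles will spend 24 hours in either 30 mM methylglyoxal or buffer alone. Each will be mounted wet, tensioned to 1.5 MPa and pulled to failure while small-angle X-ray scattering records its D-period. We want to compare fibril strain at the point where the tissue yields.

1. Compare the groups' starting periods, D₀, before normalising anything. Use each run's first frame, at matched pre-stress and hydration. This treatment shortens D₀ by nearly 2 nm, which adds about three percentage points to (D − D₀)/D₀ even if the period reached is identical.

2. Judge the gap against measurement precision and the controls' extension to yield, normally 2–3 nm. Ordinary strain suffices if the gap is within the former or small beside the latter. Expect neither after this incubation.

3. For a larger gap, first try comparing absolute D at tissue yield, located with a 0.2% strain offset. Switching to D − D₀ will not help, because it still contains the starting period.

4. Calculate Δextension = ΔD_yield − ΔD₀, where Δ is treated minus control. This separates finishing longer from starting shorter.

5. Report both terms with strain and stress, since equal periods need not mean equal loads. Write that treated fibrils reach a longer period only when their absolute D exceeds that of controls.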